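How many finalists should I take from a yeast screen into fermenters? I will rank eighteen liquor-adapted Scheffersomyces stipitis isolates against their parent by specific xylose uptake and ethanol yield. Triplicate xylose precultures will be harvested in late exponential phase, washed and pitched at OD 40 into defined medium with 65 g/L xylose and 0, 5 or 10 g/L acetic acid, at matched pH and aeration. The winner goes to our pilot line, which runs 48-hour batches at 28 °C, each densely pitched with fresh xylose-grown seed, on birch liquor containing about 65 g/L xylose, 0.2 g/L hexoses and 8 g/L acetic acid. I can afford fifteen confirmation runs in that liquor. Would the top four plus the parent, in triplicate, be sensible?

Four is enough provided that isolates rank highly for reasons that will still apply in the pilot line, and your screen is well matched in that respect. A dense, xylose-grown inoculum could flatter a strain that grows poorly from a small pitch or stalls when switching from glucose to xylose. Your line, however, also uses dense, fresh xylose-grown seed, and 0.2 g/L hexoses should disappear too quickly to cause meaningful repression. Fresh seed likewise makes endurance over repeated cycles irrelevant.

An isolate could also look superior because it received a more favourable oxygen supply, met less undissociated acid or was harvested in better condition. Matched aeration, pH and growth phase deal with most of that, and your acetic acid levels bracket the pilot's 8 g/L. Differences in cell size could distort uptake expressed per OD, but they would not inflate ethanol yield, and a spurious advantage should disappear when you compare ethanol production in the fermenters.

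The main remaining risk is that birch liquor contains phenolics or furans absent from the defined medium, so an isolate whose strength is tolerating those could be ranked too low. I would expect some reshuffling, though a dense pitch tends to soften their effects and all eighteen isolates have already been adapted to liquor. Taking several finalists allows for this, and running the parent in the same liquor will show whether their advantage is real. Six finalists in duplicate would widen the net, but leave you less able to distinguish a better strain from a lucky batch.

So yes, take the top four plus the parent, in triplicate, under the pilot's conditions, and send forward the best ethanol producer at 48 hours.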